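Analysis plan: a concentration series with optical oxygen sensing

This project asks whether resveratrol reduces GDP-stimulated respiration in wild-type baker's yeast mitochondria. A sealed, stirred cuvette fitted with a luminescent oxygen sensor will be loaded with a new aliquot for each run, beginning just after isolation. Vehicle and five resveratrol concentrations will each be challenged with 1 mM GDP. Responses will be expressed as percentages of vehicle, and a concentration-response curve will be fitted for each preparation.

The choice of vehicle reference matters most. A fresh preparation's first GDP run can reach roughly 2.3 times baseline, while subsequent aliquots settle near 1.25 times for hours. If the first increment defined 100%, every concentration of an inactive compound would read about 20%. Shuffling concentrations would only move the high point elsewhere on the curve. Optical detection offers no protection, since the change is in the mitochondria.

1. Prepare medium with 10 mM phosphate and 2 mM magnesium, free of phosphorylation inhibitors. Add 2 mM ATP and then 5 mM succinate.
2. Perform one untreated GDP run before anything else. Tabulate it separately, and exclude it from normalization and fitting whatever its size. Record every run's time from isolation.
3. Define the increment as oxygen consumption after GDP minus the same run's baseline.
4. Start vehicle runs 15–30 minutes after the first run. Proceed only when two consecutive increments agree within the system's established repeatability.
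5. Choose replication from the scatter at this plateau, allowing for increments of only around 50 nmol O/min/mg.
6. Run the concentrations in balanced blocks, each including vehicle. Calculate relative response as 100 × treatment increment / mean interleaved vehicle increment.
7. End the series with vehicle. Fit the curve only if this response still matches the plateau, and report any preparation that fails.
8. Investigate weak responses with 1 mM ADP after GDP, which should bring plateau respiration to about double baseline. Confirm that carboxyatractyloside abolishes GDP stimulation only after all other runs, since residue could suppress later responses.

The curves will describe the plateau response. Testing resveratrol on the large initial response would require one first run per preparation, at a matched time after isolation.

The drop is known from a single laboratory and strain, and its cause is untested. Whether it follows elapsed time or run order is unresolved, so a fixed delay cannot substitute for step 4.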